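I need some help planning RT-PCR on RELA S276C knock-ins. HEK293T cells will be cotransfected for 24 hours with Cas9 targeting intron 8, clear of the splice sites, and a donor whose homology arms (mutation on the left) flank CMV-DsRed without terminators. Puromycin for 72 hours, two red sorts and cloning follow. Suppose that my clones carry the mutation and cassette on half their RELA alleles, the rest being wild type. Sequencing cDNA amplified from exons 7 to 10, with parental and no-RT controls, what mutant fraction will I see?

I start from the allele count: if half the alleles are edited and all produce spliced RNA equally well, half the cDNA will be mutant. The question is whether the cassette upsets that equality.

My first concern is that it could disrupt transcription or splicing of the edited allele. The usual way an intronic marker does serious damage is by supplying a polyadenylation signal or splice acceptor that traps the transcript. Here there are no terminators, no deliberate acceptor is described, and the native splice sites are intact. Polymerase should therefore read through, and the cassette should leave with intron 8. Cryptic splicing or interference from CMV remains possible, but the edited allele would have to lose half its normal output just to bring the mutant fraction down to a third. I think a smaller loss is more likely with this design.

Next I wonder whether the strong CMV promoter could inflate the mutant count. Its transcripts begin within intron 8, so if they run in the same direction as RELA, they lack both the exon 7 primer site and the mutation, which lies upstream in the left arm. If they run the other way, they won't be spliced into the normal exon 7 to 10 product. Either way, they shouldn't contribute to the band being sequenced. The correctly spliced mutant and wild-type products are the same length and nearly identical, so they should amplify alike.

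I therefore expect about 50% mutant cDNA, perhaps somewhat less, in a band of the same size as the parental one. Sanger sequencing should show two comparable peaks at the edited position, although peak heights are only approximate, so I wouldn't make much of 40:60. The parental sample should be purely wild type and the no-RT control blank. Only a markedly lower fraction or extra bands would lead me to investigate the cassette.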